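To model isolated malformations of brain vessels, researchers deliver mutant KRAS to newborn mice, hoping for one or two lesions. A dose considered low in gene delivery gives dozens. That standard was set for reaching many cells, whereas lesions need only rare events, and newborn vessels are possibly more vulnerable.

Guide placement in RNA editing transfers just as badly. Some editors remove methyl marks well away from their guide, but one pairing LwaCas13a with the ALKBH5 catalytic domain needs the guide on top of the mark, possibly through weak RNA binding. Each convention describes the cases that produced it.

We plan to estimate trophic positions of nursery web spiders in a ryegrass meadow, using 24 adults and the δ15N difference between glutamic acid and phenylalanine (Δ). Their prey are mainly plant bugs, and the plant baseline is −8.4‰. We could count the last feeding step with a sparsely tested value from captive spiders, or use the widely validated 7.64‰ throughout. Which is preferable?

Wide validation, as with the dose and the guide rule, counts only for the kinds of case it covered. Spiders appear to raise Δ by about 1.9‰, so the general value demands four times too much from their step and understates their position by about 0.75. With Δ = 3.0‰, it gives 2.5, implying a diet that is half plants.

Choose the separate term:

TP = 2 + (Δ + 8.4 − 1.89)/7.64

The same animal now scores about 3.25, reasonable for one eating mostly herbivores. Retain 7.64 for the lower steps, which behave normally. Include the spider term's standard deviation of 1.39‰ in the error budget, where it amounts to about 0.18 of a level, far less than the bias removed.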